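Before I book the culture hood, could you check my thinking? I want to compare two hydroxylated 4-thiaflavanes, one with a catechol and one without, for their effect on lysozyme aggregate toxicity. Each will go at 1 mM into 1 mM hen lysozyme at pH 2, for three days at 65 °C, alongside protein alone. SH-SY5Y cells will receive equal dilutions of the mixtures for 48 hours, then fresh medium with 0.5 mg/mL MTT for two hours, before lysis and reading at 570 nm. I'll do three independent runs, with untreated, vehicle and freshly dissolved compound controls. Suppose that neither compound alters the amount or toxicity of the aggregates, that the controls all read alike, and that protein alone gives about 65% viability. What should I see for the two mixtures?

Let's start in the heated tube and follow both ingredients. The protein becomes a mixture of aggregates, fragments and monomer, and we have assumed that the aggregates are equally abundant and toxic in all three preparations. The compound could stay intact, precipitate, stick to protein or react. Our freshly dissolved controls haven't been heated, so could three days at 65 °C create something toxic?

The obvious candidate is a quinone from the catechol. But catechol autoxidation runs mainly through the deprotonated form, which is vanishingly scarce at pH 2. Some sulfur oxidation or acid cleavage is conceivable, but we would need substantial conversion to a product that is toxic after dilution, or a very potent minor product, when the parent does nothing at that dose. Nothing here points to either, so we treat this as unlikely.

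Next we move into culture medium for 48 hours. At neutral pH the catechol can oxidise much more readily, producing quinone and peroxide. However, the fresh compound meets the same conditions for the same time, and it reads like untreated cells. The vehicle control likewise clears the carried-over solvent and acid.

Finally we reach the MTT. Catechols can reduce it directly, which would look like rescue, but we remove the treatment medium first, taking most of the compound with it. The fresh-compound control shows that what remains in cells or on plastic is negligible. A little extra might stay on adherent aggregates, but after dilution, two days of oxidation and a medium change, it is unlikely to make appreciable formazan.

We should therefore see about 65% viability for both mixtures, matching protein alone within experimental scatter, with no meaningful difference between the catechol and non-catechol compounds.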